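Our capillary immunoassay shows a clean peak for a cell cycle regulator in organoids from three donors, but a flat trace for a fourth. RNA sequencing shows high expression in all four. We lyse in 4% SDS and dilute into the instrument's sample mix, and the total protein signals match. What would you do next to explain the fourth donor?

Check extraction before pursuing synthesis or degradation. Even 4% SDS can leave a target behind while total protein matches. Lyse equal pellets from each donor with and without 300 mM NaCl, sonicating and heating identically. Dilute equally to within the instrument's salt and detergent limits, matching final salt, and compare peak areas. Salt may reveal the missing peak and enlarge the others. This rests on qualitative blotting evidence for RGC-32 alone, so repeat any gain and verify the peak by knockdown. If it holds, extract every donor with salt.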